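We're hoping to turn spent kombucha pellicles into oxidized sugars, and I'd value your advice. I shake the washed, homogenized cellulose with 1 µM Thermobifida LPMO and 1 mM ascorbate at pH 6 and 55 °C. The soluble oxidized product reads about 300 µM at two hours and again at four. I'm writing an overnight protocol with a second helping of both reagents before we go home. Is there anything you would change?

I would leave out the second helping of ascorbate until you have shown that it helps. Even after four hours at that temperature, the mixture may hold enough reductant and cellulose, with the enzyme being what has failed. Another 1 mM can then lower your overnight yield, probably because extra peroxide damages the incoming LPMO. At roughly one ascorbate per cut, your soluble product explains only 30% of the supply, although bound products and side reactions take more.

Tonight, distribute a stalled batch among five tubes. Add fresh copper-loaded LPMO to the first, LPMO and ascorbate to the second, ascorbate to the third, and pellicle and ascorbate to the fourth, all at your starting doses. The fifth is your baseline. Match volumes with buffer.

After about 20 hours, filter, digest with endoglucanase and measure oxidized dimers and trimers. If the first tube beats the baseline while the third and fourth do not, write enzyme alone into the protocol, unless the second is better still. Pellicles may behave differently from microcrystalline cellulose, so this check matters.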